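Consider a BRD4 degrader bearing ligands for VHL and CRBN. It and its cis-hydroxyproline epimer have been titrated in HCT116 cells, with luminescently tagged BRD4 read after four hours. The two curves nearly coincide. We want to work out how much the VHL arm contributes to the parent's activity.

Compare the parent itself in wild-type and VHL-knockout cells. Below saturation, its induced degradation rate is roughly C × (v + c), where C is intracellular concentration and v and c are the VHL and CRBN efficiencies. Knockout leaves C × c, so VHL's share is approximately 1 − rate(knockout)/rate(wild type), assuming additivity.

The epimer instead gives C′ × c. A larger C′ can match or beat the parent despite substantial v. Evidence for such gaps is sparse, so check CRBN engagement: equal lysed IC50s with a lower live/lysed IC50 ratio for the epimer suggest C′ exceeds C.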